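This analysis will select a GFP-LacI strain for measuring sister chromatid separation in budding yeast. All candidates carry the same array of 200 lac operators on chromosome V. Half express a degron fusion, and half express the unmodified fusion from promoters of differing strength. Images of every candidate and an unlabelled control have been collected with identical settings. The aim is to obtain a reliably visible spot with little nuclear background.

Candidates will not be ranked by background alone, because degradation of bound LacI adds to its off-rate and can leave far fewer operators filled at the same free concentration. After subtracting autofluorescence, we will plot background-subtracted spot intensity against surrounding nuclear intensity separately for each protein and compare them at matched background. The degron's cost may be tenfold or more, but its size is uncertain and will be measured directly. Our default choice will be stable protein from the weakest promoter that brings spots near their plateau.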